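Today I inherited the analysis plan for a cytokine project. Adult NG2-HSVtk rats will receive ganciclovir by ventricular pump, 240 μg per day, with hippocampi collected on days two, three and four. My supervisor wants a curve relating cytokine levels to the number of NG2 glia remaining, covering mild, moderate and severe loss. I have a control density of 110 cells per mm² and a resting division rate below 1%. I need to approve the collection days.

All three groups will probably sit at the bottom of my curve. Replacement divisions appear to expose nearly every NG2 glial cell to ganciclovir within two days, however quiet the population starts. I predict roughly 110 × 0.15, or 17 cells per mm², on day one, and about one at most on day two. To catch intermediate losses, I must move collections inside the first 24 hours. Experience elsewhere is inconsistent, so I will check that timing with a small NG2/Olig2 staining pilot before signing off.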